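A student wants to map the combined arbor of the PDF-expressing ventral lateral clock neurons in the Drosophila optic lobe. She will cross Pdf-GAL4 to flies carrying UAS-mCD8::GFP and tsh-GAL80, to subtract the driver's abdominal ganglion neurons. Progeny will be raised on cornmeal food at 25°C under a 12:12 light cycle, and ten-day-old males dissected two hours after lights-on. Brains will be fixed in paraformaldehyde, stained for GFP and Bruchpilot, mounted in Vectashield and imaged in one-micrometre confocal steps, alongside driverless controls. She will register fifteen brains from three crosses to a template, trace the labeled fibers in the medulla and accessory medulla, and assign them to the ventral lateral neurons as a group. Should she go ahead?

Assigning fibers to a cell group is safe when no other labeled cells project into the traced region, so the main issue is what else Pdf-GAL4 marks. Besides the small and large ventral lateral neurons, it labels abdominal ganglion neurons and a transient tritocerebral group. The abdominal cells do not innervate the optic lobe, and tsh-GAL80 should suppress them in any case. The tritocerebral cells normally die within the first few days of adulthood and arborize near the midline, so they are an unlikely source of medulla fibers in ten-day-old flies.

The opposite risk is that GAL80 silences the cells of interest. Expression of tsh-GAL80 is concentrated in the thoracic and abdominal nervous system, so it should spare the ventral lateral neurons, and their distinctive cell bodies would make any substantial loss obvious. Driverless controls will reveal leaky reporter expression or antibody background.

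Small and large cells overlap in the accessory medulla, and large cells also send fibers to the opposite optic lobe. That would undermine assignment to a single cell, subtype or side of origin, but she claims only a combined arbor. Daily remodeling of the terminals is handled by fixing the age, light cycle and dissection time. One-micrometre steps may merge the finest neighboring branches, yet they are adequate for mapping the arbor's course and extent. Membrane-bound GFP suits fiber tracing, and Bruchpilot supplies the neuropil landmarks needed for registration.

She should go ahead as planned. The risk of including foreign fibers or missing a major part of the arbor appears low, and the map can be attributed with good confidence to the PDF-expressing ventral lateral neurons as a group, at the age and time of day sampled.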